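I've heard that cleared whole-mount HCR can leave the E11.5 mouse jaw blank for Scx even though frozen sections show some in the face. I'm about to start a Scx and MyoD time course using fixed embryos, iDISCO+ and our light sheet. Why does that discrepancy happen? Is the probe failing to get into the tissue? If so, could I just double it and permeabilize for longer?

The discrepancy is real, but its cause hasn't been pinned down. Fixed whole mounts show no jaw Scx at E11.5, whereas unfixed frozen sections viewed by confocal show a low level in facial mesenchyme. Fixation, sectioning, clearing and microscope all change between those workflows. Restricted access in fixed, intact tissue is plausible, but so is losing faint signal during clearing or overlooking it on the light sheet.

Doubling the probe won't rescue it. At 8 pmol instead of 4, ribs and limb stain clearly and the jaw stays blank. Longer permeabilization is an unproven remedy.

You can get better dates without knowing the mechanism. Freeze unfixed embryos in OCT, including E11.5 and younger stages, and cryosection the face. Run HCR for both genes on the slides, then image by confocal without clearing. Count signal that exceeds a no-probe slide at matched settings, and check whether it lies in the jaw itself. Both genes are detectable at E11.5, so put your effort into sectioning the younger embryos before you name a leader.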